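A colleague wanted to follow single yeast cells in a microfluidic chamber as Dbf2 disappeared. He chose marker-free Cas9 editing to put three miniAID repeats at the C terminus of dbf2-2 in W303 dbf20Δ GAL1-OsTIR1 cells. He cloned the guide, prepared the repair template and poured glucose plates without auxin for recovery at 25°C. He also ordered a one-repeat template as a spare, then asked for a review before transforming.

Cas9 will produce the same lethal fusion that a marker cassette would. With Dbf20 absent, Dbf2-2 cannot support life carrying either one or three C-terminal miniAID repeats, so neither the spare template nor the glucose plates will help. Colonies would probably be unedited, misedited or suppressed.

He should first introduce and sequence the dominant CDC14-TAB6-1 allele, which eases Cdc14 release downstream of Dbf2, and then make the three-repeat edit. Correct clones should retain the dbf2-2 mutations and grow unless given both galactose and auxin. His control chambers need the bypass too.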